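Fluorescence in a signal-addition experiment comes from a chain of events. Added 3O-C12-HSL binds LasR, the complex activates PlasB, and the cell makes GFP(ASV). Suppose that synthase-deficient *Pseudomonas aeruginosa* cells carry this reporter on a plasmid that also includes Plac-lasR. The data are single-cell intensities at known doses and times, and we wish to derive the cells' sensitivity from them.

Keep chromosomal lasR in a ΔlasI host unless complementation is proven. For receptor activity R, dose response h(c), degradation k and growth µ, production minus loss gives

F(t) ∝ R·h(c)·[1 − exp(−(k + µ)t)]/(k + µ).

Plac-lasR alone may leave R near zero, erasing every response. Because ln(2)/k can approach six hours, brightness settles and clears slowly, so image for six hours or longer. Since h(1 µM) may be submaximal, scan logarithmically from 1 nM to at least 10 µM, establish the plateau, then resolve the midpoint. Reports vary, so test each factor yourself.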